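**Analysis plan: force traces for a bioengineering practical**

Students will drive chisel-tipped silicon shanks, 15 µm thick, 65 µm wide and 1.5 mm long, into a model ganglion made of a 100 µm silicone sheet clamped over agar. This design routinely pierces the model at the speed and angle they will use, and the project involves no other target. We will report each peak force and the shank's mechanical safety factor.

Safety factors will use the standard pinned-tip load. That calculation can be too optimistic for thin shanks entering the intact sheath of excised feline dorsal root ganglia, which call for much stiffer designs. Our only target, however, is a secured phantom that this shank already penetrates reliably, and the calculation does predict bench buckling loads.

We will therefore take P = π²EI/(0.7L)², with E = 169 GPa, L = 1.5 mm and I equal to width times thickness cubed over 12. We will keep the existing shanks and report the resulting 28 mN divided by each peak force.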